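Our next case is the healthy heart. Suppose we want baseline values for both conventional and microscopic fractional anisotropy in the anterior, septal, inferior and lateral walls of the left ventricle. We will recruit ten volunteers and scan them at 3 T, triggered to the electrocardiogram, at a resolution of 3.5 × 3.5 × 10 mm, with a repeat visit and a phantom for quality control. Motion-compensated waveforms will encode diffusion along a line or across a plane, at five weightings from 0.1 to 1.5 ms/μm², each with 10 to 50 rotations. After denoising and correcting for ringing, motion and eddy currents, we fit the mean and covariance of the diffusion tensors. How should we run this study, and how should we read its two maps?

Let's begin with what the signal responds to. Conventional FA describes the voxel's average diffusion tensor, while microscopic FA comes from how the direction-averaged linear and planar signals separate at high weighting. If the tissue contained only isotropic compartments, those curves would coincide, even with a mixture of diffusivities.

Could fibre rotation across the wall lower both measures? Our voxels span a wide range of angles, which certainly lowers FA. But rotating a compartment does not change its direction-averaged signal, so microscopic FA is largely preserved. Water would have to sample different orientations during encoding, and it travels only about 10 to 20 μm, whereas the helix turns over millimetres.

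Noise matters more. With diffusivity around 1.5 μm²/ms, roughly a tenth of the signal remains at our highest weighting, after a long echo time has already reduced it. The noise floor can add curvature and compress the separation we want. Denoising and many rotations make the measurement feasible, provided we verify that the highest shell stays above that floor, especially in the inferior and lateral walls.

Could anything create separation without anisotropy? Residual motion or concomitant gradients could attenuate one waveform more than the other. Motion compensation should keep the former modest, and an isotropic phantom, which should give microscopic FA near zero, tests the latter. In the heart, we can check that the curves agree at low weighting.

We can run the study as planned, using a consistent systolic phase, matched echo times, interleaved waveforms compensated for acceleration and concomitant fields, and rejection of corrupted images. We should analyse mid-wall regions away from blood and fat, and report repeatability for each wall. We expect FA of roughly 0.3 and a higher microscopic FA, roughly 0.4 to 0.5. We read FA as anisotropy combined with alignment, microscopic FA as local anisotropy largely independent of alignment, and their gap as mainly orientation dispersion. Both are baselines for this protocol, and small regional differences count only if they exceed repeat-visit variation.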